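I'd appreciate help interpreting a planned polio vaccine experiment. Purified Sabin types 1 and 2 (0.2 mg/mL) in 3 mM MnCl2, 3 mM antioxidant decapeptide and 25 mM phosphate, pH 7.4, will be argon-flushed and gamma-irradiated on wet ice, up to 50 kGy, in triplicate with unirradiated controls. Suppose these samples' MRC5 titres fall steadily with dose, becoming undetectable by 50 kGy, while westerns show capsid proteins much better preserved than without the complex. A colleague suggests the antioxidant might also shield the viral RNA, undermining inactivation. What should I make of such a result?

Your colleague's suggestion is reasonable in that the peptide, like any radical scavenger, can intercept some hydroxyl radicals that would otherwise reach the RNA. But the complex acts mainly on reactive species in solution, to which the capsid surface is most exposed. It cannot prevent direct ionisation of the packaged RNA or do much about radicals formed immediately beside it, and one break in a single-stranded genome of about 7,500 nucleotides is generally lethal. Argon and cold also reduce oxidative damage without stopping those hits. Protection may therefore raise the dose required, but if it were enough to defeat inactivation, infectivity would persist at the top dose. Your titration tests that directly.

I would also consider whether the additives could make live virus look dead. Manganese can precipitate with phosphate and carry particles down, and it can harm MRC5 cells in the least diluted wells. However, unirradiated samples in the same mixture control for this, and neither effect readily explains a progressive loss of many logs with dose while capsid protein remains recoverable. Toxicity matters mainly for the detection limit, which you can check by spiking a little live virus into the irradiated material.

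I would read the result as the intended selective protection: the capsid proteins are largely spared while the virus is still inactivated, most likely through genome damage. Any RNA shielding was insufficient to leave detectable infectivity at 50 kGy. Before treating the material as a vaccine candidate, use each serotype's kill curve to set a dose with a safety margin, and confirm inactivation by blind passage of larger volumes after removing the additives. Then measure D-antigen and neutralising responses, since westerns show intact polypeptides but do not establish that the native epitopes survive.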